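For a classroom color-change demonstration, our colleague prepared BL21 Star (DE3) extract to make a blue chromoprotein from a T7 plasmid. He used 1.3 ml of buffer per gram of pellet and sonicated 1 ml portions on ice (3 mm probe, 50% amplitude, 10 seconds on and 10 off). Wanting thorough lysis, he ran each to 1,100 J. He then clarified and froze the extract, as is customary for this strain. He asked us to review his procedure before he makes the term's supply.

The procedure needs one correction. Direct freezing suits this strain when sonication is near its optimum, about 540 J/ml with his settings. He delivered twice that, which lowers activity even with a T7 template. In that range, the warm incubation known as run-off becomes useful, so omitting it probably cost him protein.

For the term's supply, he should stop at about 540 J per tube and keep freezing directly. Any tube that does reach about 1,100 J needs different handling. He should add DTT to 3 mM, centrifuge at 12,000 × g for 10 minutes at 4°C, and hold the supernatant at 37°C for one hour. He should then centrifuge again and flash-freeze the cleared liquid. Recovery may be incomplete, which is why the lower dose is preferable.

The size of the benefit is not well established. He can check it by incubating only half of a heavily sonicated batch and comparing soluble chromoprotein from both halves in triplicate. GFP would be an unreliable substitute because proteins can favor different extracts.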